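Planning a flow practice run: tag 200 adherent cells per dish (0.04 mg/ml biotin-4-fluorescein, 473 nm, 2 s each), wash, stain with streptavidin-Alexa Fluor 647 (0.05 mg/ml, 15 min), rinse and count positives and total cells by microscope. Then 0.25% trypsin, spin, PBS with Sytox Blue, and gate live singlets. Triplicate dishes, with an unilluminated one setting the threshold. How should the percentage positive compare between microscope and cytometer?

The tag sits on the cell surface before trypsinisation, so some will leave with cleaved proteins. To lose positives, though, you'd have to strip nearly all of it. Photobleaching attaches biotin fairly indiscriminately to many surface molecules, folded streptavidin is quite resistant to trypsin, and Alexa Fluor 647 is bright against very low autofluorescence. A normal few-minute detachment may dim the cells, but they should stay well above your unilluminated threshold.

The two percentages should therefore agree within counting error. For example, 200 among 20,000 cells should read about 1% on both. Spinning and gating lose tagged and untagged cells alike, so run the whole sample. Recovering 100 positives gives roughly 10% relative error.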